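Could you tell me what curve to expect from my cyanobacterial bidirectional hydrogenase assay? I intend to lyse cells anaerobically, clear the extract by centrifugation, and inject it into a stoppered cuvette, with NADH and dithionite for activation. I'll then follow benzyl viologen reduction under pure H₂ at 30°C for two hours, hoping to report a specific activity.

Nothing in that sequence separates the catalyst from the small molecules released with it. Substances that ride into an assay unnoticed often lower its output. In vaccine testing, for instance, a preservative carried onto an antibody plate weakens the signal, possibly by damaging the reagents, and the change can be misread as a difference in antigen.

Here the stowaways are probably small inhibitors or residual oxygen. Under dilute H₂ without your activators, untreated extract reaches about half the treated rate and stops in around half an hour. I suspect you'll understate specific activity too, but your conditions are untested.

Don't count on anoxia alone to sustain the enzyme. Desalt 0.5 mL of extract anaerobically on a 5 mL column, then add fresh reduced glutathione to 2.5 mM at 0.5 mg/mL protein. Compare this with untreated and desalted-only portions under your own gas and activation, with enzyme-free blanks because dithionite itself reduces the dye. Keep both steps if that trace climbs faster and for longer.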